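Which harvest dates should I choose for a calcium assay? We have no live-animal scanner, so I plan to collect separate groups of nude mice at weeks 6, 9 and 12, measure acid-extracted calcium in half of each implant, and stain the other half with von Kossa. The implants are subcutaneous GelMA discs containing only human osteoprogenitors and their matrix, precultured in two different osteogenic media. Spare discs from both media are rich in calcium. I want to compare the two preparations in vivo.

The calcium in an explant is what was deposited in culture, plus anything gained in the mouse, minus anything removed. Without an osteoinductive factor, removal can win. Mineral in such gels can be present for the first three weeks and resorbed after about five, whichever instrument you use to measure it. All your dates could therefore give background readings and make the two preparations look equivalent.

Move the harvests to weeks 1, 2 and 3. Assay unimplanted discs from each batch too, then divide explant calcium by the matching mean baseline, using the same fraction of a disc. This shows retention and prevents you from mistaking carried-in mineral for new growth. Keep the von Kossa sections to confirm where the deposits lie.

If you really need weeks 6 to 12, add BMP-2 at implantation to both groups, bearing in mind that host cells may then contribute mineral.

The window is only loosely established. Run a small pilot with weekly harvests through week 5, and set your final harvest before calcium falls substantially.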